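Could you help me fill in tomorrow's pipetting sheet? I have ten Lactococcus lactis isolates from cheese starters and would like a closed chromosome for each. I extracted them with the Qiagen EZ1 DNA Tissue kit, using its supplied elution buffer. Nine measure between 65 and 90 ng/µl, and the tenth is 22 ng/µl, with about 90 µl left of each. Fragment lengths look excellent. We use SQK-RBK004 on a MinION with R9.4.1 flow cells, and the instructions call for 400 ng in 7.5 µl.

The detail that decides your sheet is the elution buffer. Dividing 400 ng by your concentrations would put 4.4 to 6.2 µl of the nine stronger extracts into their reactions. More than 2 µl of EZ1 eluate reportedly inhibits rapid library preparation, perhaps through sodium azide, so reaching the requested mass could give you poorer libraries despite excellent DNA.

1. For those nine isolates, enter 2 µl of extract and 5.5 µl of nuclease-free water. The rule is to take the smaller of 2 µl and 400 divided by the concentration.

2. Record the mass this delivers, which is 130 to 180 ng. About 125 ng can close a bacterial chromosome, so barcode these directly. Cleaning them would cost time and DNA with no expected gain. A low A260/230 alone would not change that advice, because the buffer itself lowers the ratio.

3. Treat the tenth separately, since 2 µl supplies only 44 ng. Add 80 µl of AMPure beads to 80 µl of extract, mix by flicking, wash as usual and elute in about 20 µl of water. Measure it again. Now take 400 divided by the new concentration, up to 7.5 µl, and make up any remaining volume with water.

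4. Sequence toward at least 50× per isolate, and inspect every barcode. Closure becomes doubtful below about 30× coverage, a mean read length of 2 kb or a read N50 of around 3 kb. If Flye leaves a chromosome open, try another assembler. If good DNA produces few reads, consider buffer carryover before increasing the input.

The evidence for the 2 µl limit is thin, and the cause is unconfirmed. Your two spare barcodes let you check it by running one isolate again at 5 µl and again after bead cleanup. Remember too that long repeats can keep a chromosome open even with a good library.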